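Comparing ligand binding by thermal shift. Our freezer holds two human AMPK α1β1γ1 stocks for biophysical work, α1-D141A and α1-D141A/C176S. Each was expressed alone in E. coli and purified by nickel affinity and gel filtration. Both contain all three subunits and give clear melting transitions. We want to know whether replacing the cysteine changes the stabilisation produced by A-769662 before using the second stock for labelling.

With catalytically active bacterial AMPK, C176S can distort a drug comparison by removing the β1-Ser108 autophosphorylation that stabilises the parent's pocket. Both stocks here carry kinase-dead D141A, so neither can autophosphorylate. Compare them directly as usual.

1. Exchange both into the same buffer and adjust them to equal concentration, because pH, salt and protein concentration can affect melting.
2. Prepare an A-769662 dilution series with constant DMSO, including vehicle wells, so that solvent effects cancel. Cover a broad range, since the unphosphorylated pocket may bind weakly in both stocks.
3. Include wells with dye and compound but no protein, to reveal background fluorescence.
4. Run replicates of both proteins on one plate, so that they experience the same heating ramp.
5. Subtract each protein's vehicle melting temperature from its value with compound. This separates ligand stabilisation from any change in baseline stability.
6. Compare the shifts and their uncertainties. A difference that repeats across preparations can be assigned to the cysteine replacement. No kinase or phosphatase pretreatment is needed, because the stocks already share a phosphorylation state.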